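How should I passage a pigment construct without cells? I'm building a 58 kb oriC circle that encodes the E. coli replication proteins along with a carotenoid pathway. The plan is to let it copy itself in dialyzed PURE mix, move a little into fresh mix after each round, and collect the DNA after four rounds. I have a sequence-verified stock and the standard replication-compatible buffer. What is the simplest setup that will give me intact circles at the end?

Split your stock into duplicate series with and without 8% (w/v) dextran 200,000, putting the dextran on both sides of the membrane in every round.

Plain transfer can let you down. In bulk dialyzed PURE, self-replicating oriC circles of about 50 kb accumulate smaller DNA byproducts after about two rounds, so a good first round says little about the fourth. Dextran suppresses those products for five rounds without droplets. That protection isn't established for a larger circle like yours, which is the reason for the comparison.

Start every round at 50 pM full-length template. Afterward, dilute an aliquot fivefold into replication buffer with supercoiling and repair enzymes and 0.2 mg/ml RNase A, and incubate for 15 minutes at 37°C. Quantify the supercoiled band against a dilution series on 0.5% agarose, and compare all four rounds on one gel.

If both series stay clean, dextran is optional, but keep monitoring. If the dextran lanes show smaller bands, restart from verified DNA with fewer rounds or with compartments. If only the dextran lanes stay clean, make it part of your standard mix.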